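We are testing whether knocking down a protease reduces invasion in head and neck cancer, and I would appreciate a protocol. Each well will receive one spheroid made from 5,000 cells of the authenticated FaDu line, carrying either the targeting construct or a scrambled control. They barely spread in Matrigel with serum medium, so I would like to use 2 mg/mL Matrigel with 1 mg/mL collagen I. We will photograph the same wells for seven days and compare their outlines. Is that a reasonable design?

When collagen-containing tumour gels collapse during a week of imaging, the usual cause is fibroblasts pulling on the fibres. This happens in densely seeded, early-passage cultures that retain their stroma, often around day five, and it calls for pure Matrigel with invasion driven by the medium. Your spheroids consist only of FaDu, an established carcinoma line with no fibroblast population. Go ahead with the collagen and your normal medium.

1. Seed 5,000 cells per well in a round-bottomed, low-attachment plate and allow two to three days for compact spheroids to form. Confirm the knockdown in cells from the same passage.
2. Neutralise the collagen on ice according to the supplier's instructions. Blend it with cold Matrigel and medium to final concentrations of 1 mg/mL collagen and 2 mg/mL Matrigel. Use the same preparation for both groups.
3. Lay 30 µL in each well of a 96-well imaging plate and let it solidify at 37°C, so that spheroids cannot settle on the plastic.
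4. Transfer one spheroid into each well in a further 40 µL of cold mixture. Let this gel for about an hour, then gently add 100 µL of warm medium.
5. Take a baseline picture and repeat daily with fixed settings. Refresh the medium every two to three days, and exclude wells with bubbles or spheroids touching the wall.
6. Express each area relative to its starting value. Also calculate perimeter²/(4π × area), which rises above one as the outline becomes less circular.
7. Measure proliferation in parallel, because slower growth can also reduce area. Repeat the experiment on at least three separate occasions and treat those as your replicates.

How far a line invades depends on the line and the collagen lot, so check that the scrambled controls form protrusions. If they do, reduced outgrowth with unchanged proliferation supports a role for your protease in invasion.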